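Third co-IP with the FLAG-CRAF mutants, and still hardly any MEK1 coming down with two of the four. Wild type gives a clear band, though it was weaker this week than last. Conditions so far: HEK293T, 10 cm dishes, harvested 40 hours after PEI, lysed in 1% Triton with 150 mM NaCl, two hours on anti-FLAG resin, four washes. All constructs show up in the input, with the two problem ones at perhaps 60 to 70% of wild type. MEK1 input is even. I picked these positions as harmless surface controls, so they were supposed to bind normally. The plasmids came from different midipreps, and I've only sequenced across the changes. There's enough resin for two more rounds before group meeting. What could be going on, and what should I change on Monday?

My best bet is that a marginal co-IP is exaggerating a real difference. CRAF binds MEK1 weakly, and your wild type already varies, so less bait plus a modest defect could erase the band.

On Monday, send all five midipreps for whole-plasmid sequencing to exclude second mutations, and transfect about 1.5 times as much DNA for the two low expressers, balancing with empty vector. Lyse in 0.2% NP-40, 150 mM NaCl and 10% glycerol with protease and phosphatase inhibitors, then do three quick, cold washes. Include an empty-vector control and divide MEK1 by FLAG in the eluate.

The positions may also be less harmless than they look. Activating mutations can lower recovery because RAF releases phosphorylated MEK, so blot leftover inputs for phospho-MEK, which costs no resin. If it's raised, try MEK1 S218A/S222A as the partner. Alternatively, lower expression could reflect poor folding, which extra HSP90 and CDC37 in old eluates would support. Also check whether either residue lies near the MEK, dimer or 14-3-3 contacts. Even a distant change might reduce binding by raising inhibitory phosphorylation, so probe those eluates for phospho-S259. If it's up relative to FLAG, add S259A to both mutants and see whether they bind as well as S259A alone.

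If gentler conditions restore binding, use the last resin to repeat that. If wild type is still faint, co-express tagged MEK1. If wild type is strong and sequence-verified mutants stay low at matched bait, treat the defect as real, though possibly indirect, and use your other two as the controls.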